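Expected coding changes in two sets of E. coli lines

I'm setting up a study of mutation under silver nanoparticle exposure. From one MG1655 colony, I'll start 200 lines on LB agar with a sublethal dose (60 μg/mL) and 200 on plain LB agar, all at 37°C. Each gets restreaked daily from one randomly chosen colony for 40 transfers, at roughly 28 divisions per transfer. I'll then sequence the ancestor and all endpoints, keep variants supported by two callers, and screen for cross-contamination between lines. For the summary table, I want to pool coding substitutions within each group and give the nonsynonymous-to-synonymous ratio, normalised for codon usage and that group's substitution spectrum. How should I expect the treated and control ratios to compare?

Restreaking from a random colony forces each line through a single cell every day. The effective population size is only a few tens at most, so mutations are retained largely by chance unless their fitness effects are large. Nonsynonymous and synonymous changes then accumulate in proportion to their opportunities to arise, which your normalisation accounts for.

Selection for silver resistance can still act within a growing colony, but it would have to contribute dozens of substitutions to move the pooled ratio clearly. As a rough estimate, a 10% growth advantage raises a mutation's chance of recovery threefold over 28 divisions. If a handful of genes, around 0.1% of coding sequence, offer that benefit, even tenfold enrichment adds only about 1% to the nonsynonymous count. You would need enrichment of several hundredfold, which is unlikely at a dose where the ancestor forms full colonies daily.

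**Expect both ratios to be close to 1, with no significant difference between them.** Silver may change the number or types of mutations, but the ratio is independent of the overall rate, and you are correcting for each group's spectrum.

Each group totals 224,000 generations. At roughly 0.001 substitutions per genome per generation, the controls should yield a little under 200 coding substitutions, about 50 of them synonymous. That gives a 95% interval of roughly 0.7 to 1.4, so ratios such as 0.9 and 1.1 would be indistinguishable.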